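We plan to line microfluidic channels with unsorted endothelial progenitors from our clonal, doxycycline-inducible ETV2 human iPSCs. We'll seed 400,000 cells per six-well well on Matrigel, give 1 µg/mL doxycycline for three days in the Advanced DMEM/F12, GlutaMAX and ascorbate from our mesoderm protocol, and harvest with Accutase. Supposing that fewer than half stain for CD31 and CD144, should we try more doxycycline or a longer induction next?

Before changing either, notice that your culture conditions come from a method that drives differentiation by another route. A borrowed recipe brings along ingredients chosen for its original job, and these can work against the new one, even when the bottle is described as basal.

Here, Advanced DMEM/F12 brings insulin, which lowers purity during ETV2-only induction. Its richness may also keep unconverted cells alive, although that is unproven. Even at a suitable density, expect only about a third of cells to be double-positive, so you could spend weeks adjusting the inducer while the medium holds you back.

Try plain, insulin-free DMEM/F12 next, and seed much more heavily, because cell numbers fall in it. Plate about 2 million cells per well in mTeSR with 10 µM Y-27632. After 24 hours, confirm near confluence, rinse, and add the plain medium with your existing doxycycline dose and no serum or growth factors. Replace it daily and harvest at 72 hours. Expect over 95% double-positive cells, but plate enough wells to fill your channels without any net growth.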